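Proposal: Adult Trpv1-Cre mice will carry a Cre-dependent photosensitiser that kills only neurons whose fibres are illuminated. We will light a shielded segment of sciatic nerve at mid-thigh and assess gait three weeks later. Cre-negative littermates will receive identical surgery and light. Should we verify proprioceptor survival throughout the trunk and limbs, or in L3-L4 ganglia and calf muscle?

Review: Surgical damage is the obvious worry, but the identically treated littermates control for it.

More interesting is that a single gene selects the targets, since markers can be shared by unsuspected populations. In stool DNA, several genes used to identify a bile acid pathway turn up without it, probably supplied by other bacteria. Similarly, embryonic expression lets Trpv1-Cre mark back-muscle proprioceptors that contact the median motor column. After body-wide ablation, normal legs prove too little, and thoracic ganglia, back muscle and that column need examining.

Those neurons can die here only if their fibres are lit. Back muscles are supplied through dorsal rami, which never join the sciatic nerve, so every proprioceptor exposed serves the limb. Choose the second option. Count parvalbumin neurons in L3-L4 and innervated spindles in calf muscle on the treated side, comparing absolute numbers with littermates.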